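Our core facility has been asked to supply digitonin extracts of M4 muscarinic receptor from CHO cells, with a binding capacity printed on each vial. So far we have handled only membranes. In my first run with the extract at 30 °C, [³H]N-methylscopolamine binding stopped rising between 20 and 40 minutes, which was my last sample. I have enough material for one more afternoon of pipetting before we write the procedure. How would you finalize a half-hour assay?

Spend that material on a longer time course, because the flattening could be a peak. With digitonin-solubilized M2 from Sf9 cells, this ligand peaks near 20 minutes, then falls, apparently as sites lose affinity, to a plateau spanning 9 to 21 hours. That preparation needs about 15 hours despite single-exponential dissociation.

Your M4 may differ. Sample below, near, and above Kd, densely for an hour and then at 3, 6, 9, 15, and 21 hours. Choose a time when every concentration has reached a lasting, nonzero plateau. Continuing loss would instead suggest inactivation.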